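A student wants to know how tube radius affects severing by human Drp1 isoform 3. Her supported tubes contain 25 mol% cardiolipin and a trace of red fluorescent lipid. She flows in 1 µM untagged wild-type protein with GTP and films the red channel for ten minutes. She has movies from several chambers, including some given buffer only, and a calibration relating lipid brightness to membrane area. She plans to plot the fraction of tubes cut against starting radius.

The analysis follows from what emits the light and what does the cutting. When fluorescent Drp1 is mixed with unlabeled protein, these can be different populations, and the probe needs its own binding and GTPase tests. Labs disagree about which labels are tolerated, so anyone using one should check it. Here all the Drp1 is unmodified and the light comes from the membrane. Her plan can go ahead.

A cylinder of radius r and length l has area 2πrl. If the calibrated brightness per unit area is k, the background-subtracted intensity is I = 2πrlk. Each starting radius is therefore r = I/(2πlk), measured before protein arrives.

A cut interrupts the membrane and leaves a dark gap. She should group tubes by radius, count the N tubes in each group and the n that develop a gap within ten minutes, and plot p = n/N. The buffer chambers show how often tubes break spontaneously, and variation between chambers gives the uncertainty.

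Without adaptors, she can expect cutting to decline above a radius of about 200 nm and fail above about 250 nm.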